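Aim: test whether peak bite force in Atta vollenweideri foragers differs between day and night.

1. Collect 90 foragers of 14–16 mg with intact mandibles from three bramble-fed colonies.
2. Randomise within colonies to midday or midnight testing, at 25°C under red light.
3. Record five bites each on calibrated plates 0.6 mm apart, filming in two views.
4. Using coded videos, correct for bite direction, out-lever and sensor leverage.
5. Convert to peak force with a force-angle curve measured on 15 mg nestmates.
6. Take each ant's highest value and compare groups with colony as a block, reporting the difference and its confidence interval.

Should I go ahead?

Bite plates work most simply in animals whose jaws are large relative to the sensor. In an ant, the plates can impose a gape well away from the muscle's optimum. Here, though, 0.6 mm is modest against a head width of roughly 2 to 3 mm, and you convert to peak force using a curve from nestmates of the same size. With foragers restricted to 14–16 mg, little extrapolation is involved, and any error in the curve should affect both groups similarly.

Ants may also bite with different parts of the mandible, at different points on the plate, or obliquely to the sensing axis. Those differences could mimic a change in strength if posture varies with time of day, but your two camera views and geometric corrections address them. Leaf-cutter foragers can differ in size and mandibular wear between shifts, yet the mass window, intact mandibles and random allocation within colonies prevent that from confounding the comparison.

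Temperature affects muscle performance, but it is the same at both times. Ants may not be entirely blind to red light, although brief, identical illumination is unlikely to create or erase a daily rhythm. Motivation is another possibility, since a voluntary bite need not be maximal. Leaf-cutters generally bite readily when held, however, and taking the best of five gives both groups an equal opportunity to approach their maximum. Three colonies limit how widely you can generalise, but blocking supports the comparison within them, and the confidence interval will show how large a difference remains plausible.

I am fairly confident that none of these risks is large enough to justify altering the design, which should give a fair comparison of peak voluntary bite force at midday and midnight in foragers of this size. Go ahead as planned.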